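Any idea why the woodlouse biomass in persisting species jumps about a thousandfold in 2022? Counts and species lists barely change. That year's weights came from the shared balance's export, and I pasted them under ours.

It is almost certainly a unit mismatch, with the balance exporting milligrams and your sheet using grams.

1. Check the unit in the original export. An adult Porcellio scaber weighs roughly 0.05 to 0.1 g fresh, so individual values around 50 to 100 would be milligrams.
2. If that fits, divide the pasted weights by 1,000 in a new column and rerun everything, including any gained or lost species that use them.
3. If the units match, compare a few raw lines with your cells. A decimal comma read as a thousands separator can turn 0,075 into 75, so reimport with the correct locale.

If the export is ambiguous, weigh something of known mass and export that reading using the same settings.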